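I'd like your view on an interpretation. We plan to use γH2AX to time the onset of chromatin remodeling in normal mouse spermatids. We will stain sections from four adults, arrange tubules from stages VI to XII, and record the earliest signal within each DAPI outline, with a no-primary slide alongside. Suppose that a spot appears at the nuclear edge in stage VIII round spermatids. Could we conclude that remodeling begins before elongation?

Your timing rests on a signal at the boundary of a compartment. A microscope blurs together objects that touch, so if something just outside binds the probe, its development can be mistaken for an event inside.

Here the object outside is the acrosome, which lies tightly against the nucleus. If it stains at stage VIII, you would date remodeling too early. Your no-primary slide would be blank either way, because leaving out the antibody removes its unwanted binding too. Bright sex bodies would show only that it recognises its intended target.

So the spot alone would not support your conclusion. Anti-γH2AX may cross-react with the developing acrosome, although the evidence is thin and other labs see no such signal in round spermatids. Check your own sections by adding peanut agglutinin at about 5 µg/mL in a well-separated channel. Collect confocal planes about 0.3 µm apart, and inspect each stage in single planes and orthogonal views.

Wherever γH2AX follows the acrosome, subtract the acrosome mask, widened by your measured optical blur, from the DAPI mask. Elsewhere keep the whole nucleus, and expect genuine signal at roughly steps 9–12. Claim an earlier onset only if the step 8 signal lies in chromatin and is supported by an independent γH2AX antibody and a break assay such as TUNEL.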